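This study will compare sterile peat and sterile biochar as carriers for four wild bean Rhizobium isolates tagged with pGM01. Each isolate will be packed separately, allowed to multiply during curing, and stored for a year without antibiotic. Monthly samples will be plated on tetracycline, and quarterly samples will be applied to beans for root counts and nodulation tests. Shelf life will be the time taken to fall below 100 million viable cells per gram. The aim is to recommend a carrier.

Plasmid retention will be established before shelf life is estimated. Some wild isolates lose pGM01 without selection, so tetracycline counts could cross the threshold while a pack still holds enough live cells.

Each isolate will be grown for about 20 generations without antibiotic and plated nonselectively, and about 100 colonies will be patched onto tetracycline. Wherever counts decline, patching will be repeated on colonies recovered nonselectively from that carrier or from singly inoculated roots. Retention will be reported separately for peat and biochar.

Root counts will also be compared with nodulation, and unstained nodules will be noted. Low counts with good nodulation could arise from plasmid loss on roots or from weak colonisation made up for during infection.

Where retention is near 100%, selective counts will be analysed directly. Elsewhere they will be reported as minimums, and we will first try nonselective counts with colony identity confirmed by strain-specific PCR. We will recommend the carrier that stays above the threshold longer, using the plasmid-independent counts for every unstable isolate.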